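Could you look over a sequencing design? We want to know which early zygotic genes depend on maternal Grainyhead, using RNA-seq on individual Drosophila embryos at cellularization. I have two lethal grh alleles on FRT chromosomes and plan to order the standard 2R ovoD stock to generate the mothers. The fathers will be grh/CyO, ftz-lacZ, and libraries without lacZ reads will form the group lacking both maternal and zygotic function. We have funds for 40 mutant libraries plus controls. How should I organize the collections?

Order an FRT ubi-GFP stock instead. The common 2R ovoD chromosome is lethal over grh alleles, so your cross would yield essentially none of the mothers you need. The transgene probably disrupts grh, though this has been inferred without mapping. You can confirm the lethality in an unheated cross of the balanced stocks, where the expected third of non-balancer adults will be missing.

1. Choose a maternally expressed GFP on 2R with the same FRT as your alleles, such as FRT42D ubi-GFP for FRT42D grh.
2. Cross those males to hsFLP; FRT42D grh/CyO virgins. Give the larvae one to two hours at 37°C on each of two successive days.
3. Collect grh/GFP virgin daughters and mate them to males without GFP. Include a cage with wild-type fathers to measure maternal loss alone.
4. Check that unheated sisters lay essentially only fluorescent eggs, and calibrate your microscope with GFP and non-GFP stocks.
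5. Pick nonfluorescent embryos alive, stage them closely and lyse them individually. A heterozygous germline puts GFP into every egg, so dark embryos come from mutant clones.
6. Size the collections from a pilot, because most eggs will glow. You must screen 40 divided by the product of the dark fraction and the fraction recovered at cellularization.

Your grouping rule also needs to change. The ftz-lacZ reporter can go undetected without maternal grh, possibly because Grh supports ftz expression. Sequencing depends on reporter transcription just as staining does, so a library without lacZ reads may come from a balancer embryo. Up to half of your supposed zygotic nulls could carry a working copy.

Check whether about half the libraries from balancer fathers contain lacZ reads. If far fewer do, validate another marker or label zygotic genotype as unknown. Finally, confirm the main expression changes with your second allele and with fathers carrying a grh deficiency.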